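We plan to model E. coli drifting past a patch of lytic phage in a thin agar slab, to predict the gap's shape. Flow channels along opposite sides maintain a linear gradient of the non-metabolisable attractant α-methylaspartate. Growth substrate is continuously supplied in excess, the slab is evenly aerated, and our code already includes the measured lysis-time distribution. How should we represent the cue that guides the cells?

Whenever part of a population is removed, it is worth asking whether its absence changes the directions given to the rest. On an ordinary swim plate it does. Dead cells stop eating attractant, and the surplus draws the flanks inward, eventually closing a sector that seemed set to widen indefinitely.

That requires a gradient shaped by consumption. Your cells do not metabolise the attractant, and the channels set its profile, so killing leaves no local surplus. The continuous supply of substrate and air keeps those from becoming substitute cues.

Use the usual fixed linear profile between the two channel concentrations. Calculate chemotactic drift from it with your normal sensing law, and keep that field unchanged throughout the run.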